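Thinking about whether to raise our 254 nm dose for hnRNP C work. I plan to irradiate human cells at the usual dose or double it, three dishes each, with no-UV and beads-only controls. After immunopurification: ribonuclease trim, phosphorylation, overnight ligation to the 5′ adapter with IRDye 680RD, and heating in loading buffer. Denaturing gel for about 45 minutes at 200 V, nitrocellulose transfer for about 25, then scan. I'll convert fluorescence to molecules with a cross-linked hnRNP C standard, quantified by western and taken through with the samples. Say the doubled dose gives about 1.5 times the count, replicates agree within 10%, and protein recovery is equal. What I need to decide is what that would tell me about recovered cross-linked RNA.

UV at 254 nm covalently joins RNA to protein in direct contact with it. After trimming, each ligatable fragment takes one dye-bearing adapter, so fluorescence at the hnRNP C–RNA position counts fragments regardless of their length. Free adapter and non-covalently bound RNA separate away during electrophoresis and transfer. The standard converts signal to molecules and shares the handling losses, while the no-UV and beads-only lanes give the background.

Could extra photodamage distort the comparison by impairing ligation? Both doses are in a range where most short fragments should have usable ends, and any such damage would lower the high-dose count. It would not create an increase.

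With clean controls, equal protein recovery and replicates within 10%, the result means about 50% more cross-linked RNA fragments recovered per hnRNP C molecule. The gain is less than proportional to dose, as expected if cross-linking is starting to level off. It reflects more efficient capture of existing contacts. If yield is the aim, doubling the dose is worthwhile.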